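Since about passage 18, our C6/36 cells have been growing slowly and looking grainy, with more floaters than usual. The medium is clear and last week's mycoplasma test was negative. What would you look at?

My first bet would be a change in the medium or culture conditions, especially a new serum lot. Passage 18 isn't old for C6/36 in itself, so check what changed around then. Put an independent thermometer in the incubator to confirm 28°C, and check that the buffer suits the gas: bicarbonate-buffered MEM needs about 5% CO2, whereas L-15 needs air. Make fresh medium with 10% of a proven serum, fresh glutamine and your usual supplements, including non-essential amino acids for MEM.

Next is cumulative stress from handling. Overgrowth, very thin splits and hard scraping can all leave these cells grainy and floating. Passage at about 80% confluence, detach gently and split at 1:3 or 1:4 until they recover. Check the floaters with trypan blue, since crowded C6/36 cultures shed live cells, which just calls for earlier splitting.

Third is a virus, particularly if you handle infected cultures or mosquito material nearby. C6/36 cells have defective antiviral RNAi, and densoviruses and other insect viruses leave the medium clear.

The quickest way to separate these is to thaw an early vial and grow it alongside the current cells, each in both the present medium and a fresh batch made from different lots. Seed equally, handle the early cells first, and count live cells over two passages. If both struggle only in the present medium, replace it. If all four struggle, suspect the incubator, flasks or an infected stock. If only the later cells struggle, discard them and carry on from the thaw.

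Before discarding anything, freeze a pellet and some supernatant. If the problem returns, use these for densovirus PCR, RT-PCR for viruses used in your lab and a second mycoplasma test, ideally also testing cells grown without antibiotics. Replace infected stocks from a culture collection, as curing is rarely worth the effort. Once you have healthy cells, freeze ten or so vials and reserve the serum lot that worked.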